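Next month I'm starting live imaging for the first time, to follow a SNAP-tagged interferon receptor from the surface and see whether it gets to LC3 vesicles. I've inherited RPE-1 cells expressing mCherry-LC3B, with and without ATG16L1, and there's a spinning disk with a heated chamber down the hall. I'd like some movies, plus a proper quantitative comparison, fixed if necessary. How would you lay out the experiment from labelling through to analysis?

I'd use movies to show the route and a fixed time course for the numbers.

1. Seed on #1.5 glass-bottom dishes and coverslips, aiming for 60% confluence.
2. Label with cell-impermeant SNAP-Surface Alexa Fluor 647, around 2 µM for 30 minutes at 4°C to hold off uptake. Wash three times.
3. Start the chase with warm, phenol red-free medium, with or without interferon (try 1,000 U/mL for type I).
4. Image at 37°C with CO2 or HEPES, using a 60× or 100× objective and focus lock. Start with 100 ms exposures at low power, every 30 seconds for an hour. Short runs at two-second intervals are better for tracking vesicles. Warm the chamber two hours ahead to limit drift.
5. Fix coverslips at 0, 15, 30, 60 and 120 minutes in 4% formaldehyde for 15 minutes. Include untagged cells and single-colour controls.
6. Take z-stacks of about 30 cells per condition in three independent experiments, with identical settings.
7. Segment in CellProfiler and measure the fraction of internal receptor signal within LC3 puncta, comparing experiment means. Shift one channel to estimate chance overlap.

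ATG16L1-null cells should lack lipidated LC3, so their puncta represent background, often aggregates. mCherry also survives in lysosomes, so confirm overlap by staining endogenous LC3 in parental cells.

Brief encounters with LC3 can leave little visible overlap. If overlap is low or receptor signal fades, try 100 nM bafilomycin from one to two hours before labelling through the chase, to slow turnover. This helps with IL-10RB but may not with your receptor. It also alters trafficking, accumulates autophagosomes and blocks V-ATPase-driven LC3 lipidation, so compare with ligand-only and drug-only samples.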